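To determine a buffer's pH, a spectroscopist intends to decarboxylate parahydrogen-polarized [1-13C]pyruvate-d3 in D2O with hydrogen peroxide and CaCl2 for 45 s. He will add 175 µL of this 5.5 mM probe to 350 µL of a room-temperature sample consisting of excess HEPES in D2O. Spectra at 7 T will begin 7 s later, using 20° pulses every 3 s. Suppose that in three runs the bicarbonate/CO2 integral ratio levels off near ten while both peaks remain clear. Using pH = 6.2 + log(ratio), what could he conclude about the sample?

I'll follow the label. Peroxide releases pyruvate's C1 as CO2, which can hydrate to bicarbonate, escape as gas or precipitate as calcium carbonate. Unreacted pyruvate resonates elsewhere. Losses during preparation cost signal, but the surviving dissolved carbon redistributes according to the sample's acidity. After threefold dilution there is at most about 1.8 mM of it, so excess HEPES should hold the pH, and gas escape from an unstirred tube is slow.

My main question is whether that redistribution finishes without carbonic anhydrase. At room temperature in D2O, I estimate a time constant of roughly 30 to 50 seconds, so the first spectrum at 7 seconds could mislead. But he is using the plateau, reached while both peaks are still clear. Each pulse removes about 6% of the longitudinal polarization from both species, which leaves their ratio alone if excitation is even. Unequal relaxation could displace the plateau from true equilibrium, but both carbons relax slowly in D2O. I'd expect a bias of roughly a tenth of a pH unit, whereas an error of 0.3 would need the ratio to be wrong by twofold.

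Finally, the ratio becomes a number through a constant, and 6.2 is a light-water value. In D2O the apparent pKa is roughly 0.4 to 0.5 higher. That matters for naming the scale, but a glass electrode calibrated in ordinary water also reads about 0.4 below the true pD, so his formula should land close to the usual meter reading.

I think he can conclude that the buffered sample has a pH of about 7.2, from 6.2 plus log 10, good to roughly 0.1 to 0.2 units. He should use the plateau spectra and describe this as an apparent pH in D2O, corresponding to a pD of roughly 7.6.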